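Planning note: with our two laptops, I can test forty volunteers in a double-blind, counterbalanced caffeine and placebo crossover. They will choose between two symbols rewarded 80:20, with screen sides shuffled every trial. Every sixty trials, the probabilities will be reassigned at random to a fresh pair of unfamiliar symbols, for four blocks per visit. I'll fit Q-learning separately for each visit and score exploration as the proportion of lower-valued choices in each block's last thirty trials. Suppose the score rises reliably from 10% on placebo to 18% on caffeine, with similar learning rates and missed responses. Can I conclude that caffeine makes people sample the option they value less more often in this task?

Your score depends on inferred values, so the main question is whether caffeine could change which symbol the model labels as lower-valued without changing how people act on their preferences. Slower learning could do that, by leaving the two values close together for longer. But your fitted learning rates are similar, and you score only after thirty trials with a wide 80:20 gap. By then, the ranking should usually be clear under any reasonable learning rule. Unlucky reward runs will occasionally reverse it, but the model follows each person's actual outcomes, and those runs should not systematically favour one visit.

Carryover between blocks would matter if you reversed the same symbols, because clinging to the old winner could look like exploration. Fresh, unfamiliar pairs remove that possibility. Counterbalancing handles practice across visits, double blinding limits expectancy effects, and similar missed responses make selective loss of trials an unlikely explanation.

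Precision is also reasonable. Each visit supplies 120 scored trials, so your effect is a change from about 12 to about 22 choices per person, which you have supposed is reliable across forty paired comparisons. Fitting visits separately also avoids forcing a change in choice consistency into shared parameters.

That leaves the reason for those choices. Caffeine might encourage information seeking, make decisions noisier, or increase repeated pressing of one key, which shuffled sides would turn into random symbol choices. Your score cannot separate these mechanisms. However, each would produce more selections of the less valued option, and that frequency is all your sentence claims. The distinction would matter only if you claimed that people were deliberately seeking information.

So yes, with that result you can conclude that caffeine makes people sample the option they value less more often in this task. The risk that this is a scoring artefact is small, and you can go ahead as planned.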